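Does a marker mean the same thing in every tissue?

A pair of surface proteins that mostly denotes ordinary helper T cells in blood can, in breast tumours, pick out cells resembling regulatory ones, perhaps caught changing type. Filing these as ordinary makes the two lineages look more closely related.

A genetic switch sold as kidney-specific, γGT-Cre, can also remove genes from the mouse spine, which a check of leg bone misses. Bent backs attributed to the kidney may therefore arise locally. Both labels reach beyond the territory in which they were checked.

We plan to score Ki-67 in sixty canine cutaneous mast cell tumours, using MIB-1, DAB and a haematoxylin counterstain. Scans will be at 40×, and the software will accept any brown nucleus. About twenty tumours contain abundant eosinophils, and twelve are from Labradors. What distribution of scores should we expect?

A single criterion admits every population that meets it, and their numbers are booked to the intended one. Our unexamined population is the granulocytes. Being non-dividing, they might be expected just to dilute the index, but they often take up weak, nonspecific stain. Expect the twenty to shift upward and look more aggressive than they are.

Both percentage and density are affected when any brown counts. Scoring by intensity appears to help, although it isn't proven tumour-specific.

1. Outline the tumour, omitting ulcers, adnexa, large vessels and lymphoid aggregates.
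2. Measure mean DAB in each nuclear centre, from 0 (darkest) to 255.
3. Call values below 70 strong, adjusting to exclude granulocytes while retaining clearly labelled tumour nuclei.
4. Report strong nuclei per mm², keeping the other counts.
5. Flag scores as unreliable where inflammatory cells exceed 10% of tumour cells.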